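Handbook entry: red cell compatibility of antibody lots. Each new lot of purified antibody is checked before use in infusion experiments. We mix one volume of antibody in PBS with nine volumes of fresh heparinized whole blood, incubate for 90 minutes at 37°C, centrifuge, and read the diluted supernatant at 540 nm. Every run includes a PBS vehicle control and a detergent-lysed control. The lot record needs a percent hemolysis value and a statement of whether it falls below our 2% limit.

Most people would start by subtracting the PBS control, and for this assay that is correct.

1. Confirm what surrounds the cells, because this decides the baseline. Washed cells in protein-free buffer can lyse on their own, while added protein can protect them. Such assays need a matched inert protein, such as bovine serum albumin, as their zero. Ours uses whole blood, so even the vehicle control is rich in plasma protein and no albumin control is needed.
2. Check that the vehicle and antibody tubes received equal volumes and the same blood. They then share the same plasma content and starting free hemoglobin.
3. Average the replicates and correct for any differences in dilution, so that all absorbances (A) are on one scale.
4. Calculate percent hemolysis as 100 × (A_antibody − A_PBS) / (A_detergent − A_PBS). This removes the shared background and expresses the remainder as a fraction of complete lysis.
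5. Compare the value with the 2% limit. Record that it was measured in whole blood, since the conclusion applies to that medium.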